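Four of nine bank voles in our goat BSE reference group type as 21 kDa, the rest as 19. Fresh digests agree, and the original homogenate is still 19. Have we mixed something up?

Probably not. Goat BSE can give a scrapie-like 21 kDa band in a sizeable share of bank voles, so my best bet is that the split is real and arose in the voles. Crossing a species barrier can select a minor component or generate a new variant, and a 19 kDa homogenate only tells you what dominates the inoculum. How often this happens with different BSE sources is uncertain, so some checks are worthwhile.

The next possibility is a little classical scrapie in the source goat or introduced during preparation or inoculation. Voles are much more susceptible to many scrapie isolates than to BSE, so a trace invisible on your blot could take over. Swapped animals or brains come third. Your fresh digests make a digestion artefact unlikely, but cannot exclude either of these.

Start by listing the nine by survival time, cage, inoculation order, necropsy date and codon 109 genotype, if your colony varies. Clustering by cage or session suggests handling, especially if scrapie was used that day, while a split by genotype suggests the host. Markedly shorter survival in the four would fit a faster, scrapie-like agent, without revealing its origin.

Then run freshly cut tissue from the same brain region of all nine beside vole-passaged BSE and scrapie, using a core antibody such as SAF84 and the N-terminal antibody 12B2. Strong 12B2 binding with less dominant diglycosylated PrP supports a scrapie-like type, but does not establish contamination. Look for weak 12B2 signal or doublets in the other five too, since they may carry both. Compare the fixed halves if you have them, as a mismatch between pathology and blot would point to labelling.

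If that leaves it open, test an untouched aliquot and an independent goat BSE source in voles, and subpassage one brain of each type. A split recurring only with your source implicates the stock, whereas one in both favours the host. Meanwhile, report the two types separately, don't pool the brains, and don't let 21 kDa in voles exclude BSE in a test case. To identify an isolate, combine individual blots with attack rates and survival across hosts. BSE tends to transmit less efficiently to ovine VRQ mice than to both ovine ARQ and bovine PrP mice, although this may not reveal admixed scrapie.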